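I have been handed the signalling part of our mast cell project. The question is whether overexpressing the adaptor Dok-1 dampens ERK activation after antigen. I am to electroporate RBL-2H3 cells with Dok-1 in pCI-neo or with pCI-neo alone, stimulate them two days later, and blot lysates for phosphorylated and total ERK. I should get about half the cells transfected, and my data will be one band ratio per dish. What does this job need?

My main concern is that a lane contains protein from every cell in the dish. If half the cells lack the construct, they will go on phosphorylating ERK normally, and real inhibition could disappear into blot-to-blot variation. I need more of the lysate to come from expressing cells.

Brief G418 treatment does that in electroporated RBL-2H3 cells. One day moves EGFP expression from around five cells in ten to around nine, and pooled lysates contain more transgene protein. The functional payoff is known for Munc13-4 and degranulation. For Dok-1 and ERK, it is my expectation.

I will first read both plasmid maps to make sure the mammalian resistance cassette is intact. I have no dependable figure for how many cells will survive, so I will grow and electroporate at least twice what a blot usually takes.

The cells will rest for 24 hours after the pulse. Then both the Dok-1 and vector dishes will get G418 at 0.6 mg/ml until hour 48. Treating the control matters, as otherwise I could mistake a drug effect on ERK for a Dok-1 effect. Both arms will receive the same IgE sensitisation.

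At hour 48, I will rinse off debris, count viable cells and divide them into equal samples, with and without antigen. After lysis I will probe for phospho-ERK, total ERK and Dok-1. I will compare each construct ratio with its own treated control across independent electroporations.

I should resist converting the result into inhibition per cell using purity alone. Killing off nonexpressers is the likeliest source of any stronger effect, but the survivors may also carry more plasmid or make more protein each.

I am putting G418 on the calendar for the day after electroporation, in both arms.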